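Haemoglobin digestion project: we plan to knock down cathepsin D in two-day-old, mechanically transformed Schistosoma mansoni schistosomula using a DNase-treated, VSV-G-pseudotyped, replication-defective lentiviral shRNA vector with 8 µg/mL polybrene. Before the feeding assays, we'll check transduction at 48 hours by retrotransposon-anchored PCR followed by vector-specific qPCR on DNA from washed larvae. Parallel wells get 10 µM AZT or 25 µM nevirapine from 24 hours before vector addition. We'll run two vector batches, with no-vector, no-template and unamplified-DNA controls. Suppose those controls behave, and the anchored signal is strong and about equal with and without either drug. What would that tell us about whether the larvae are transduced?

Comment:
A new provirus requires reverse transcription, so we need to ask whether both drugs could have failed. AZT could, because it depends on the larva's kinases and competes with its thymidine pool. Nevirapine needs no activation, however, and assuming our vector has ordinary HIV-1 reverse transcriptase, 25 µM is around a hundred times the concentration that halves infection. That potency comes from mammalian cells, though, and nothing in our design shows that it carries over to an intact worm. Reasoning can't tell us whether it does. The answer comes from limited experimental evidence in these larvae, where antiretrovirals, nevirapine included, tend to leave the provirus signal about as high as in untreated worms despite sequence evidence of integration. Nobody has established why.

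Equal signals are thus what we could well see in transduced larvae, and treating them as failure risks discarding a working vector. We would call the strong anchored signal encouraging and the drug arms uninformative. To decide, we will run a matched dose of vector inactivated at 65°C for two hours, which should fall to near background, and sequence the anchored products for LTR ends joined directly to worm DNA. We would suspect carryover or unintegrated DNA if the signal survived heating or lacked those junctions.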